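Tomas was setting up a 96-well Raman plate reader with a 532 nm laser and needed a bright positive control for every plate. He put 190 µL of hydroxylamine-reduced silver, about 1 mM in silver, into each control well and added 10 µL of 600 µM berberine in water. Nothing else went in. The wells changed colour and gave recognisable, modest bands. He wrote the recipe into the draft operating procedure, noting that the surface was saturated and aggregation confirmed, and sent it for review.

**Review:** The berberine stock should be about thirty times more dilute. These wells contain 30 µM, whereas the brightest control is expected near 1 µM.

With no salt present, berberine is the aggregating agent, and its effect on the clusters outweighs the benefit of extra molecules. The signal is several times below its maximum throughout 10-100 µM and is undetectable at 0.1 µM. Charge reversal may explain the loss at high doses, but that is unconfirmed. The same pattern holds at 532 nm as at longer wavelengths.

Neither of Tomas's checks would reveal this. Overdosed wells change colour too, and monolayer estimates for such a colloid range over roughly 0.2-5 µM, too widely to locate the peak.

I recommend these steps:

1. Dilute the stock to 20 µM. Add 10 µL to 190 µL of fresh colloid, mix and read immediately.
2. Because the optimum is only coarsely established, check it once in this format. Prepare triplicate wells at final concentrations of 0.1, 0.5, 1, 2, 5, 10 and 100 µM, each from a stock twenty times stronger.
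3. Stagger the additions so that every well is read at the same age.
4. Compare baseline-corrected areas over 1242-1308 cm⁻¹, allowing 5-10% scatter between repeat spectra.
5. Record extinction spectra of matching wells. Look for the dose at which the band near 700 nm is strongest, which should agree with the best Raman signal.
6. Normalise several Raman bands to their own maxima and plot them against concentration. Matching curves argue against molecular reorientation as the cause.
7. Write the best concentration and the reading delay into the procedure, and use both for every batch of silver.

If a later control looks weak, try less berberine in fresh colloid before rejecting the batch. Repeat the series if salt, buffer or a different particle coating is introduced, since these may shift or remove the peak.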